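Dear student,

Finding intestinal parasites in cats by PCR means extracting DNA from faeces. Inhibitors can come through even a magnetic-bead kit and make infected animals look clear. Washing the faeces with chloroform and methanol beforehand reduces this. Material that accompanies a target can suppress its detection, even when the protocol already includes a purification. That brings me to your question.

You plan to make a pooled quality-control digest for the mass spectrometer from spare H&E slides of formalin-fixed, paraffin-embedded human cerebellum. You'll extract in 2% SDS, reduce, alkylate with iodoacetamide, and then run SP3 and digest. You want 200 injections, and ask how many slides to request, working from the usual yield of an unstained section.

Your estimate comes from cleaner material than you will process. The stain rides along with your protein as the inhibitors do with that DNA, and reducing and alkylating in its presence can cut peptide yield by up to 80%. Eosin is the likely cause, though the mechanism is unproven. Slides meant for 200 injections might supply 40. Equal-mass test injections wouldn't warn you, because identifications stay similar.

Your beads can do the washing, with no need for chloroform, provided that they come before the DTT and iodoacetamide. Add ten times the protein mass of beads and bind in 70% acetonitrile. After two washes in 70% ethanol and one in acetonitrile, resuspend in ammonium bicarbonate, reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide and digest. This restores roughly the unstained yield. Measure peptides fluorometrically from a few slides prepared this way, and base your request on that figure.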